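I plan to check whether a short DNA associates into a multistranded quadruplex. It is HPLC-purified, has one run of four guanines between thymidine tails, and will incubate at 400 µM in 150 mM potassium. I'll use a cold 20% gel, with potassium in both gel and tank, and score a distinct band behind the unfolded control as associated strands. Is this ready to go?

Best answer: The common objection is that complexes lose their potassium during the run, but you supply it throughout.

A subtler issue is reading assembly from mobility, which misleads whenever a second kind of molecule can move like the one you expect. With four runs of two guanines, for instance, a lone strand can fold into a chair whose loop arrangement makes it slower than unfolded DNA. It then gets mistaken for a multimer.

That requires a strand able to build a quadruplex by itself. Yours has a single short guanine run, which supplies only one of the four columns, and thymidine tails offer no competing hairpin. Any quadruplex it forms must contain several strands. Run the gel as planned and score the slower band as associated DNA.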